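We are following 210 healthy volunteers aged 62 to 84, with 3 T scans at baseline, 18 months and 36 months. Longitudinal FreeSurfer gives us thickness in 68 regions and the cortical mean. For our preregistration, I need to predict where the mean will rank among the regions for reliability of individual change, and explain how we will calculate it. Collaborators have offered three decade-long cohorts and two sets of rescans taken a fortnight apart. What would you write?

The usual prediction is first place, because averaging suppresses noise. Its flaw is that averaging suppresses true slope variance by roughly as much. Nor should cortex-wide motion error push the mean to the bottom, since real thinning is shared across regions too. I would write "near or modestly above the median region" and register this plan.

Put all the borrowed data through your longitudinal pipeline. In each long cohort, keep people resembling yours who have at least four scans over more than four years. Remove nonlinear age, sex and scanner effects, fit annual percentage slopes, and take their variance as S. In each fortnight set, take half the variance of the paired percentage differences as E.

Your scan times have squared deviations totalling 4.5, so each measure's reliability is S/(S + E/4.5). Compute all six pairings of sources and report the spread of ranks, because exact positions travel badly between datasets. Check E/4.5 against your volunteers' squared slope standard errors.

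Report absolute values as well. Over three years, even a well-placed thickness measure may be more than half noise.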